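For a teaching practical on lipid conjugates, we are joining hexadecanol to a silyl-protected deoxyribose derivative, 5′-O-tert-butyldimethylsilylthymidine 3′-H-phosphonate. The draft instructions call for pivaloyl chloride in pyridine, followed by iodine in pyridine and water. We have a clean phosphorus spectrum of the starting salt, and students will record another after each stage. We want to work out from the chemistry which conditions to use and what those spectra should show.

A hasty answer would see a silylated deoxy sugar, reject pyridine and needlessly stretch this practical overnight. The right conditions follow from where the phosphorus sits.

First, pivaloyl chloride converts the H-phosphonate into a mixed anhydride. If that group occupies the anomeric carbon of a reactive sugar, the ring oxygen assists its departure, and pyridine can capture the sugar as an N-glycosyl pyridinium salt. That situation calls for 2,6-lutidine throughout.

Here, however, phosphorus is on the 3′ oxygen, and the anomeric carbon carries thymine. There is no anomeric phosphorus group to lose, so the alcohol simply attacks phosphorus and pyridine remains suitable.

Therefore, follow the draft. Dissolve the dried salt and alcohol in dry pyridine, add about three equivalents of pivaloyl chloride and allow several minutes. Oxidise with iodine in aqueous pyridine, then quench with thiosulfate.

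The spectra follow from these steps. Coupling creates a stereocentre at phosphorus, so students should see two diastereomers, each with a large P–H coupling. Oxidation removes both that hydrogen and the stereocentre, leaving one phosphodiester signal near zero ppm.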